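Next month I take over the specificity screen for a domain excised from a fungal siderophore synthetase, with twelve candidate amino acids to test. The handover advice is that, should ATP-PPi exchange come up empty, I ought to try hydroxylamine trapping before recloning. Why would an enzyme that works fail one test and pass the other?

Functional domains can be silent in exchange, but the cause is unsettled. Exchange needs adenylation to reverse, and that step may be absent or too slow for a short assay with less enzyme. Trapping needs only the forward step, so it should help either way.

If exchange is empty, I will incubate each candidate with enzyme, ATP, magnesium and 150 mM hydroxylamine (pH 8.0, 16 h, 30 °C), add acidic ferric chloride, spin, and read at 540 nm against blanks. Since excess substrate makes one fungal glycine module attach several residues, I will confirm hits by intact MS with both two equivalents and excess.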